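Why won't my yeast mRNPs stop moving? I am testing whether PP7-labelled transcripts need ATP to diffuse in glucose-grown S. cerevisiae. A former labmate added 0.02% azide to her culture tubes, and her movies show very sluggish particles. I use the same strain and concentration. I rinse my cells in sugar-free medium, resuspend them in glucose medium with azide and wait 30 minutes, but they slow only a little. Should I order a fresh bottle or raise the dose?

Your sugar-free rinse is the step to look at. Washed cells typically lose around a third of their mRNP diffusion, while cells dosed in their growth medium lose nearer two thirds. Both sets of movies could be right, and your bottle may be fine.

Direct dosing drives cytosolic pH lower. That probably contributes to the extra slowing, but the link is correlative, mRNPs differ in sensitivity, and nobody knows why washing protects.

Keep the dose and try both routes on one culture, using five washes for yours. Add untreated, starved and washed-then-refed samples, all at the same medium pH. At 30 minutes, assay ATP with luciferase, read pH with calibrated pHluorin and measure cell size. Film at 0.5-second intervals for a minute, take K from the first ten lags of the ensemble mean square displacement, and report 1 − K(treated)/K(untreated).

Before crediting ATP, match the cytosolic pH with potassium sorbate and the shrinkage with 0.4–0.8 M NaCl. Either can slow particles with little ATP loss. Afterwards, stick to one route and state it in your methods.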